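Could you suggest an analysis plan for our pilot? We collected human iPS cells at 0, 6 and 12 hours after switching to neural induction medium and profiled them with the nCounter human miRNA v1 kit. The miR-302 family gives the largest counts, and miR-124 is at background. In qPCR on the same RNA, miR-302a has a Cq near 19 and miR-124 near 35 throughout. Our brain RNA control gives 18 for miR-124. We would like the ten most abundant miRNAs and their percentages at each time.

You can work directly from your counts. A background miR-124 reading on v1 matters when the miRNA is actually plentiful, as it can be in induced neurons, because its omission inflates all other percentages. Your qPCR assay works on brain RNA and puts miR-124 about sixteen cycles behind miR-302a in your cells. It really is scarce, so no substitution is needed.

Normalize to the positive controls, apply your usual background threshold, and divide each miRNA by its sample's total miRNA counts. Then report the top ten at each time.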